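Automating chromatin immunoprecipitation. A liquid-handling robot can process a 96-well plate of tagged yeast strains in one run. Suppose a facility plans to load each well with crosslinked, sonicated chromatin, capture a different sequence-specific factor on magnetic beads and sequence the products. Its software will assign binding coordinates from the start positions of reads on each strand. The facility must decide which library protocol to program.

Each read begins where an adapter joined the DNA. Ligation uses the sonicated ends, so forward 5′ ends fall left of a bound site and reverse ends fall right. On-bead Tn5 tagmentation makes fresh cuts and puts many ends on the wrong side, lowering end resolution. A robot runs the same chemistry as a hand pipette. The effect is known for only a few yeast factors, so treat it as a risk across the plate. Program adapter ligation despite its extra steps, or ChIP-exo 5.0 if near-base resolution is required.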